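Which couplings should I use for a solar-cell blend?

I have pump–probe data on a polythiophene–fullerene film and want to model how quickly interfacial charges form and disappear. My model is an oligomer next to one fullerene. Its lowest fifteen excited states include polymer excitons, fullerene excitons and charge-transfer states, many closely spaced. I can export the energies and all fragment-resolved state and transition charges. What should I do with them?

Best answer: Run multistate fragment charge difference with the ground state included. Find the eigenvectors of the complete donor-minus-acceptor charge matrix and sort them into neutral (near 0) and charge-transfer (near ±2) sets. Transform your Hamiltonian, diagonalize within sets, and take couplings across them.

Pairwise treatment can exaggerate recombination couplings 30- to 100-fold, even for fairly pure states, probably because the wide gap scales up transition charge borrowed from excitons. Separation couplings generally stay within threefold, higher or lower. Reports disagree, so confirm convergence with extra states and test against your film's kinetics.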